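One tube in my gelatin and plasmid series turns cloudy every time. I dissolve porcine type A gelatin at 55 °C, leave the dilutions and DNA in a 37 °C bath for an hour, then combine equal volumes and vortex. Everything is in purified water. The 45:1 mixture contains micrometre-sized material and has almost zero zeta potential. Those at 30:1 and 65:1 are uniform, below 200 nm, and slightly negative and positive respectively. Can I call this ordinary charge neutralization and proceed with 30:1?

Yes, that reading is sound. Oversized, uneven gelatin particles can also arise when DNA meets gelatin that is still near 55 °C, which can more than double their diameter. In that case you would remake the series with cooled solutions before interpreting it. Your ingredients spend an hour at 37 °C before they meet, so that cause is absent.

Near zero net charge, the complexes have little repulsion to keep them apart. Aggregation confined to the point where zeta potential changes sign is just what you should expect.

Continue at 30:1, using equal volumes of 3 mg/mL gelatin and 100 µg/mL plasmid and a full minute of maximum vortexing. Confirm that fresh batches fall around 150–200 nm with a polydispersity index near 0.2. Do not substitute an unmeasured ratio between your two good ones.

Should you later need the particles to tolerate medium or coating, give the assembled suspension four cycles of 30 minutes at 55 °C and 5 minutes at 0 °C. Your mixing procedure needs no change.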